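When a preparation loses one kind of material more readily than another, the remainder misrepresents both the amount and the condition of the original.

Flies lacking parkin accumulate a chemical tag on damaged mitochondria. Isolating mitochondria by centrifugation hides most of this increase, probably because the damaged ones enter discarded fractions. The mutants then look nearly normal.

Dissecting a retina to lay it flat removes some of its sparsely populated rim. Even flawless counting then gives too few cells overall and too many per unit area. In both cases, a measure taken per unit of remaining material can make the specimen look healthier than it is.

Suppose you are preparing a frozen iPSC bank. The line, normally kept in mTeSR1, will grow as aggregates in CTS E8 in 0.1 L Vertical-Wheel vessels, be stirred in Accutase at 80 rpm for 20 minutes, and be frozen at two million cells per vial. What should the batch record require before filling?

The harvest is your dissection, and viability, like retinal density, is calculated on whatever is left. Lysed cells drop out of the denominator, so a batch can pass yet fill half the expected vials. They also leave no intact fraction to recount, so sample in advance.

Following a medium change, stirring can lose 30–70% of cells at viabilities above 80%, although the evidence comes from one unadapted, sparsely fed line. Require a recovery figure, beginning with an expendable vessel.

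1. Withdraw 3 mL with the aggregates suspended at 40–60 rpm, and record the remaining volume.
2. Pellet and digest in 1 mL Accutase for 20 minutes at 37°C. Flick every five minutes and triturate only at the end.
3. Count in triplicate, divide the concentration by three, and multiply by the remaining volume.
4. Express the harvest as a percentage of that total, and compare with replicate mTeSR1 harvests.
5. If it falls short, suspect shear before overdigestion, because enzyme times match. Bank from mTeSR1 until a gentler harvest proves itself.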